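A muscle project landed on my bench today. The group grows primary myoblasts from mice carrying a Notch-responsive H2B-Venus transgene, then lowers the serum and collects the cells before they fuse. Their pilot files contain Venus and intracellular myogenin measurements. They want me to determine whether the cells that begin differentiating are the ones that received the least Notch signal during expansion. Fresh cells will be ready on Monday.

I could simply compare Venus between myogenin-positive and myogenin-negative cells, but that assumes both keep the same record of their past. Unequal division would break that assumption, and matching divisions might not repair it. In B cells, those further toward the plasma cell state are more often Venus-low at the same division number. About half of marginal zone B cells are also dim before culture despite high Hes1, and they appear more primed to differentiate. That evidence is correlative and from one reporter line, so I must find out whether muscle behaves similarly.

First, I will examine the starting histogram. If it has two peaks, I will gate at the valley and record the percentage dim and the bright peak's median separately.

Second, I will load a far-red division dye and plot Venus against it at harvest. Reporter-negative myoblasts will provide background, and I will fix starting and final samples identically.

Third comes the comparison that matters most. Inside a single division peak, I will bin cells by myogenin and calculate each bin's Venus-low fraction. If it climbs with myogenin, division number cannot explain the dimness. I still will not know whether those cells started dim, made less reporter or lost it faster.

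Fourth, I will sort live bright and dim cells and measure endogenous targets, using Hes1, Hey1 and HeyL for muscle. High expression in dim cells would stop me calling them unsignaled, although other regulators mean it would not prove ongoing Notch activity.

Fifth, I will culture bright and dim founders apart. With background subtracted, dilution predicts F0/2^n, where F0 is the starting signal and n is the division count. I will use only generations predicted to stay above background. Lower readings suggest extra loss, and higher ones suggest new synthesis.

If differentiating descendants of bright founders fall below that prediction, I will tell the group that endpoint Venus cannot rank earlier exposure.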